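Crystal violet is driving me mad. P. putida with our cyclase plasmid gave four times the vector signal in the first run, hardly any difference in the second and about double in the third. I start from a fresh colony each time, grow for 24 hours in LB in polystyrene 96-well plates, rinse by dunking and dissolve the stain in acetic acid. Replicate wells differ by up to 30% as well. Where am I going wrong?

My best bet is that you're measuring after dispersal has begun. P. putida biofilms in LB often peak well before 24 hours and then detach as nutrients run out, so small differences in inoculum or timing can change your ratio considerably.

I'd fix these in order:

- Standardize the start. Grow overnight cultures from three colonies per strain with antibiotic, dilute to an OD600 of 0.05 and use 150 µl per well. Keep any inducer constant.
- Replace dunking with three gentle 200 µl pipette washes, since loose biofilm tears away unevenly.
- Limit evaporation by filling the outer wells with water and incubating in a humid box at 30°C.

Run separate plates for 4, 6, 8, 12 and 24 hours, with six wells per culture and medium blanks. Read OD600 before washing to catch growth differences. Stain with 175 µl of 0.1% crystal violet for 15 minutes, wash, dry and dissolve in 200 µl of 30% acetic acid, diluting anything that reads above about 2.

If the vector signal peaks and collapses, sample near that peak in future. Persistent scatter between wells points to washing. If only the cyclase cultures disagree, suspect plasmid loss, rearrangement or suppressors. Compare counts with and without antibiotic, digest the recovered plasmid alongside the original, and remake the strain. I'd use triparental mating if the plasmid is mobilizable, since electroporation into P. putida can rearrange pBBR1 plasmids carrying the cyclase gene rup4959, though other constructs may be unaffected. Vortex those starters well, too, because clumps make OD misleading.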